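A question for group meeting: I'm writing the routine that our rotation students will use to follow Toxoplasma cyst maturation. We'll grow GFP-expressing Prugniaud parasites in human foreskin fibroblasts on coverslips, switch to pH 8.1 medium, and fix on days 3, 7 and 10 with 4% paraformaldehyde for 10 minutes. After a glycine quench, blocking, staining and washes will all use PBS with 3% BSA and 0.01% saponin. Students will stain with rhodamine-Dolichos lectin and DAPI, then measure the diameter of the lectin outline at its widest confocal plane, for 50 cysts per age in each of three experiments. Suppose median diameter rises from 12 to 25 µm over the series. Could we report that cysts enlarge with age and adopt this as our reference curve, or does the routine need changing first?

My first doubt is whether such mild permeabilisation lets the lectin reach the wall, which lies beneath the cyst's limiting membrane. But 0.01% saponin is a workable concentration for fixed cells, and its reversibility is covered by keeping it in the block, stain and washes. I also only need a visible outline. Uneven access would matter for comparing wall intensity or staining the interior, but it should barely move the edge.

Could maturation of the wall mimic growth? A thicker, brighter wall might shift the apparent boundary by around a micrometre, which cannot explain a 13 µm rise. Fixation is identical at every age, so shrinkage is an equally poor explanation. Using the widest confocal plane avoids grazing sections. Cysts in a monolayer can be flattened, so I wouldn't convert diameter to volume, but diameter is the quantity being reported.

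Next I wonder whether the objects are really cysts. Some vacuoles will remain tachyzoites at pH 8.1, but scoring a Dolichos outline around GFP-positive parasites is the conventional way to identify cysts in culture. Rupture and reinvasion could add small, young cysts later on, although that would tend to lower the late median. Selective loss of small cysts could raise it, but nothing here suggests loss on the scale needed to double the diameter. Labelling the axis as days after induction describes the population accurately either way.

That leaves sampling. Fifty cysts per age in three independent experiments is ample for a change this large, provided it appears in each. With rotating students, though, there is a risk that the eye favours large, bright cysts, and that is cheap to prevent.

I'm confident that the staining and measurement can stay as written. I would have students measure every cyst in fields chosen by a fixed pattern, then report that cysts enlarge over days 3 to 10 and adopt the curve for these culture conditions, showing each experiment's medians.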